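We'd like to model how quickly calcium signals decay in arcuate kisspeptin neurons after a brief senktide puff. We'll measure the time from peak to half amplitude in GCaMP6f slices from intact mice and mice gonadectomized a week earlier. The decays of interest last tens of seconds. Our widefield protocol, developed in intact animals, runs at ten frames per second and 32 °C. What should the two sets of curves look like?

Indicator speed is the obvious objection, but GCaMP6f is much faster than the decays you care about.

The weak point is that a timing measurement depends on seeing the true peak, in a group for which the instrument wasn't adjusted. When a manipulation raises the starting level, the top of a transient can fall outside the measurable range. The record then stays flat while the real signal is already declining.

Your gonadectomized curves may therefore show a plateau and a late half-amplitude crossing, which your model would mistake for slow calcium removal. I can't predict whether true decay differs.

What you can expect is severalfold higher resting fluorescence after gonadectomy, although indicator protein appears unchanged and the cause is unsettled. Add this tissue's stronger senktide response, and your protocol may well saturate the camera.

Give your largest puff to preliminary slices of both kinds, and examine individual pixels, since cell averages can hide partial clipping. If no common illumination works, adjust it to give similar baselines at unchanged exposure and gain, with nine-tenths of pixels below about 30% of the camera's limit. Record the delivered power. Fit decays only after confirming unclipped peaks and similar bleaching in the two groups.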